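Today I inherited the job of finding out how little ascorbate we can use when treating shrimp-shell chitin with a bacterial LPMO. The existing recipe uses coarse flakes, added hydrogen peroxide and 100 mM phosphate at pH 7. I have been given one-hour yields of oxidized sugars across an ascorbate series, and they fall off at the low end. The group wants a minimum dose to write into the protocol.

That minimum might depend on the buffer. Phosphate slows copper reduction roughly tenfold in some LPMOs. Each reduction supports many cleavages, so this matters mainly when ascorbate is scarce or inaccessible substrate lets peroxide reoxidize the copper. I may have both conditions. I'll repeat 25–800 µM ascorbate as time courses in phosphate and matched MOPS. An initial-rate gap widening at low ascorbate would suggest limiting reduction. Early plateaus with leftover peroxide, relieved by fresh enzyme, would indicate inactivation, which phosphate can also hasten. Evidence is sparse, and this enzyme may prove unaffected.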